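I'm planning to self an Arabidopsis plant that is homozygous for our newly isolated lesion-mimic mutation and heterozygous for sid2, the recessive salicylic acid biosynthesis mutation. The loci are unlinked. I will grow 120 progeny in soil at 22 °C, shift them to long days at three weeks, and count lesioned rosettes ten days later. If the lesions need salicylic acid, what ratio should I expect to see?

Half your family will be heterozygous, and you are taking their phenotype from what the allele does in other backgrounds. That is unsafe for any trait that may depend on a signal clearing a threshold, because a small reduction can then have the full effect of a large one.

For you, the question is whether one SID2 copy supplies enough salicylic acid for cell death. If it does, and homozygotes are fully suppressed, expect about 90 lesioned plants. If it doesn't, expect about 30, and you could mistake the surplus of clean plants for failed induction.

The second outcome occurs in atips1, where sid2 acts as a dominant suppressor and gives three clean plants per lesioned one. The threshold explanation is unproven and the evidence comes from one allele combination, so I can't say which ratio your mutant will give.

Establish that first by inducing genotyped heterozygotes beside your single mutant, matching light, day length and age. Then predict the lesioned fraction as a/4 + b/2 + c/4, using the lesion frequencies with zero, one and two sid2 alleles. Until you know, plan on only 30 lesioned plants on average. Test the final counts against both 3:1 and 1:3, and genotype any clean plant before calling it a double mutant.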